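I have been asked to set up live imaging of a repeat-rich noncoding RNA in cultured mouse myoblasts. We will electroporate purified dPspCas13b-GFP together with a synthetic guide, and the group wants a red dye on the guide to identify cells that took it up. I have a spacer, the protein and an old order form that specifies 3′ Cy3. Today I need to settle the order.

Copying that form could give me red cells without spots, which I might misread as absent RNA. A PspCas13b guide ends in the direct repeat that the protein recognizes, and 3′ Cy3 can abolish labeling. I will put Cy3 and any stabilizing chemistry on the 5′ spacer end, where they tend to improve contrast, and specify a native repeat with a 3′ hydroxyl. For RfxCas13d, I would modify the 3′ spacer instead. This rests on limited zebrafish evidence, so I will check GFP puncta against unmodified and non-targeting guides and single-molecule FISH.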